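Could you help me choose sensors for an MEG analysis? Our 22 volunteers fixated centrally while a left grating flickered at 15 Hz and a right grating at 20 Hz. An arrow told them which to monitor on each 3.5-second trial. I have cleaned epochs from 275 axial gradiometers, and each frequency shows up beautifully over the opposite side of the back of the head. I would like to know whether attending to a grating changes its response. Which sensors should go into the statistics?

Test attended against unattended over the whole helmet with a cluster-based permutation test. Your strongest sensors locate the response, but attention can change it elsewhere, even ipsilateral to the grating. Picking peaks from pooled conditions avoids circularity, yet still assumes that attention only scales a fixed pattern. Evidence for ipsilateral effects is limited, and contralateral gain also occurs, so search both sides.

1. Drop the first 0.5 seconds, detrend the remaining three, and obtain each trial's Fourier coefficient F at both tags.
2. Compute evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|, per volunteer, sensor, and condition.
3. For each grating and measure, threshold paired t-values at p < .05 and sum neighbouring values of the same sign, allowing links across the midline.
4. Randomly flip the signs of volunteers' whole difference maps at least 1,000 times, saving the largest absolute sum each time.
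5. Compare observed absolute sums with that distribution, correcting for your four tests.

Finally, plot both conditions beside their difference. Simple gain predicts a difference shaped like the response. Clusters will not establish exact boundaries or cortical sources.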